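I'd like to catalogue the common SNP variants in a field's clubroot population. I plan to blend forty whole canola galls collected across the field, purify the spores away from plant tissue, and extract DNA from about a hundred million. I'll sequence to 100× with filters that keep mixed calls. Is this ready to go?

Best answer. People will warn you about canola DNA swamping the reads, but your purification addresses that.

You are also trusting a big head count to capture variety, which can fail when all the individuals come from one compartment. With clubroot, the thousands of spores in a single root cell usually give a nearly pure isolate, probably because one genotype dominates there.

That narrowing requires sampling to stop at one cell, however. Blending forty whole galls pools enormous numbers of cells from different plants, so the variation between cells ends up in your tube. Bulk spores are the right material for finding common variants. Mix the suspension well, extract and sequence as planned.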